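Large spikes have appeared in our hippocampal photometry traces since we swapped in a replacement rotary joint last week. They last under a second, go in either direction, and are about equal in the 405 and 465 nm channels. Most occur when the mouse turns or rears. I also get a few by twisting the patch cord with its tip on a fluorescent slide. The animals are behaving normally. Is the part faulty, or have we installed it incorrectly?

My best bet is a poorly seated or dirty connection at the new joint, with the joint itself the next suspect. The spikes are optical artefacts, since they follow movement, appear in both channels and occur without a mouse. That doesn't yet separate a bad part from bad installation, but half an hour on the bench should.

First, clean and inspect the fibre ends, then reconnect them with each FC key in its slot. Check that connector type, core diameter and numerical aperture match throughout. Also confirm that the replacement is meant for photometry, because joints sold for optogenetics often vary too much in transmission as they turn. Mount it rigidly and vertically, and make sure it spins freely before the cord starts to twist.

Then fix the tip firmly over the fluorescent slide, since tip movement makes spikes of its own. Record while turning the joint slowly through several revolutions, then while flexing the cord with the joint held still, and finally with the joint bypassed. Spikes that recur at the same angle and vanish on bypass mean a faulty joint. Spikes on wiggling a connector point to that connection, and spikes on flexing that survive the bypass mean a damaged cord, which you should replace. If the bench is now clean but the mice still give spikes, fit a fresh mating sleeve at the implant.

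A good photometry joint should vary by no more than a few percent over a revolution. If yours exceeds its specification after cleaning, send the supplier the trace and ask for an exchange. Meanwhile, short sessions usually work well with no joint and a long, slack cord.

For last week's data, fit the 405 signal to the 465 and subtract it, then mask any remaining spikes. Be careful with analyses aligned to turning or rearing, where residual artefact can look like a real response.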